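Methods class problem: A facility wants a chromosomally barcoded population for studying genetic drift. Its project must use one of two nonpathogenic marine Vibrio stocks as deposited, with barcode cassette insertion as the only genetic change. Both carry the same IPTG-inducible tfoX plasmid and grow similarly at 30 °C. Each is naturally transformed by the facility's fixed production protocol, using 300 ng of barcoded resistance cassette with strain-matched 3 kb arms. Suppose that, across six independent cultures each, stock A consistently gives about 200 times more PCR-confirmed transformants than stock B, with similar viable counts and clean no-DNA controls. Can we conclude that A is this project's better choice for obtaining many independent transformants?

Your project needs many separate integration events, so what matters is whether anything could inflate A's colony count without adding independent transformants. Antibiotic selection also recovers spontaneous resistant mutants, but the clean no-DNA controls and PCR confirmation dispose of that explanation. Inducing tfoX can burden cells as well as make them competent, yet the similar viable counts argue against B simply being killed by the treatment. Strain-matched arms remove unequal homology as a concern.

Recovery deserves a closer look, because it lets transformants divide as well as express resistance, and PCR confirmation would not distinguish siblings. To produce a 200-fold gap this way, however, A's transformants would need nearly eight more doublings than B's. That is implausible for stocks that grow similarly under the same protocol, and a chance early jackpot would not recur across six independent cultures.

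The stocks might still respond differently to IPTG, maintain the plasmid at different copy numbers, or degrade the added DNA at different rates. Any of these would matter if you were claiming that A has intrinsically better uptake machinery. But you must use the stocks as deposited, with this protocol, so such differences are part of the performance you are choosing between. The possibility that B would improve after a nuclease deletion or different induction has no bearing on that choice.

There is little risk that an advantage this large and reproducible, measured under the actual production conditions, is misleading you. Yes, A is the better choice for obtaining many independent transformants, and you can go ahead with it as planned.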